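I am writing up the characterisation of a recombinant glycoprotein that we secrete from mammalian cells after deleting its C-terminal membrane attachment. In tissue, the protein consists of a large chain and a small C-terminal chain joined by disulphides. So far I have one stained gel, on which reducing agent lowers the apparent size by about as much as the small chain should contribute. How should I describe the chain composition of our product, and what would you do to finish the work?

For now, give both apparent sizes and state that chain composition is unresolved. Reduction usually slows a single chain, but there are exceptions. Truncated α2δ-1 secreted by HEK293 cells can appear about 20 kDa smaller when reduced, just as if δ had left, although most of it was never cut. Your protein may or may not behave that way, so it needs its own test.

Begin by calculating the mass of the small chain in your construct, allowing for glycans. Then blot reduced and unreduced samples with an antibody to that chain or to a C-terminal tag, keeping small products on the gel. If the signal stays in the large band after reduction, those molecules are uncleaved. If it moves to a small band, they were cut.

Next, measure intact mass before and after reduction, and compare those values with each other, since glycans spoil any comparison with the sequence. Cleaved protein should lose the amount you calculated. Should the blot and masses disagree, reduce again with denaturant present. Describe the outcome qualitatively, because neither measurement gives an exact cleaved fraction.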